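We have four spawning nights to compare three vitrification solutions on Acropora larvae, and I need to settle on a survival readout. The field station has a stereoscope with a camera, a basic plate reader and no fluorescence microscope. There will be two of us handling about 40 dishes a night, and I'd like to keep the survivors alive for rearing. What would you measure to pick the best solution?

I'd use the percentage of larvae loaded that are intact and swimming 24 hours after warming, with a size check. It is quick and leaves survivors available for rearing. Earlier counts mislead because stunned larvae can recover and damaged ones can swim before disintegrating.

1. Run all three solutions, their exposure-only controls and an untreated control every night. About eight dishes per vitrified group and four per control makes 40. Keep larval age consistent and split treatments evenly between you.
2. Load about 20 larvae per dish, photographing them before treatment and just after warming. Dead larvae dissolve quickly, so you need that starting count.
3. Hold them in filtered seawater at ambient reef temperature, removing debris after a few hours.
4. At 24 hours, let the water settle and film each coded dish for 20 seconds. Score the videos later as normally shaped and swimming forward, intact but stationary, or damaged.
5. Photograph a random sample of swimmers per group with a scale, and compare volumes estimated from length and width. Vitrified coral larvae may crack into pieces that swim like small, normal larvae, flattering a damaging solution.
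6. Recount at 48 to 72 hours. Once controls are competent, usually five to seven days after fertilisation, offer crustose coralline algae and count settlers two days later.

Choose the solution that wins consistently across nights, treating night as a block in the analysis. If its swimmers are much smaller than controls, treat its percentage as an upper bound. If swimming is close or the rankings disagree, go with settlers per larva loaded, checking their size too. Skip the plate reader, since metabolic assays add handling and can pick up bacterial activity.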